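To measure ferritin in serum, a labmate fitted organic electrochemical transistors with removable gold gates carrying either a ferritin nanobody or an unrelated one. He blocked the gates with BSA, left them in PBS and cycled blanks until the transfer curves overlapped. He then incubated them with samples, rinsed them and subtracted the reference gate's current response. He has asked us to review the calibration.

Overlapping blanks do not validate this reference. Proteins can alter a BSA-blocked gate's potential despite rinsing off, and the transistor amplifies an error that subtraction then attributes to ferritin.

He should examine reference responses alone in ferritin standards and ferritin-free serum. If they exceed blank scatter, he should recalibrate with fresh gates, all conditioned overnight in 10 nM lysozyme in 1× PBS at 4 °C. This remedy is not widely tested, and lysozyme may associate with acidic ferritin, so he must confirm that references flatten and specific binding persists.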